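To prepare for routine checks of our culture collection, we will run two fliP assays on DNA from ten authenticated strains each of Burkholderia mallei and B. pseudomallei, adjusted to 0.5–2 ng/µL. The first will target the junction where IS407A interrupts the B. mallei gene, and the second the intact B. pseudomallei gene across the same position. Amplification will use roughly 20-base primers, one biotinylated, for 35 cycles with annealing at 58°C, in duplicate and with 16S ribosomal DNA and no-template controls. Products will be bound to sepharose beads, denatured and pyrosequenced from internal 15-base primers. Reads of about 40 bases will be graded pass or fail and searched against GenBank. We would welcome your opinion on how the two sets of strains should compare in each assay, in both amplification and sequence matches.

Let's imagine we get a wrong identification despite good 16S signals and clean blanks. Those controls establish amplifiable DNA and clean reagents, but they cannot tell us where the fliP primers bound.

Could we be amplifying a relative such as B. cepacia? At up to 88% identity, a 20-base primer might have only two or three mismatches, so cross-priming is possible. But we would need that organism in the tube, and these are authenticated strains of the two target species. We would also need the internal primer to work and the read to conceal the difference, when 40 bases would contain roughly five mismatches on average. That could matter for unknown isolates, but is very unlikely here.

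Could B. mallei amplify in the intact-gene assay, since it retains fliP sequence? Our primers would have to bridge the disruption, which adds at least the roughly 1.2 kb insertion, so we would not get the expected short product. Conversely, IS407A copies elsewhere in B. pseudomallei cannot supply the junction, which needs the element directly beside fliP.

So we expect a clean reciprocal result. All ten B. mallei strains should amplify and give passing reads in the junction assay, with B. pseudomallei negative. All ten B. pseudomallei strains should do so in the intact-gene assay, with B. mallei negative, and all twenty should be 16S positive. Reads crossing the diagnostic position should match the corresponding species at or near 100%. Any stretch lying wholly within shared fliP or IS407A sequence may match both species in GenBank, which would not undermine the distinction made by amplification.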